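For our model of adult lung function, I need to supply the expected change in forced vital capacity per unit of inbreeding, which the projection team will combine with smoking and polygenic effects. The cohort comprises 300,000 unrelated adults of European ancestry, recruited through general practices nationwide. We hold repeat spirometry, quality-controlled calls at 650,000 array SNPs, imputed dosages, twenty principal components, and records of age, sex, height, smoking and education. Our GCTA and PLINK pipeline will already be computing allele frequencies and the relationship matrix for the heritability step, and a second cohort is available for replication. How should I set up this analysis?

The slope depends on having enough variation in inbreeding. My participants are unrelated to one another, but their parents can still be related, so that filter does little harm. If the genomic fraction in runs of homozygosity has a standard deviation near 0.005, then 300,000 people give a standard error of roughly 0.4 phenotypic standard deviations per unit. That is adequate for an effect of a few standard deviations, although a small tail of people will supply much of the information.

It would be convenient to take inbreeding from the relationship matrix diagonal, but that quantity is sensitive to rare alleles and ancestry, and its scale may not transfer to the projection. Long runs give an interpretable fraction of the genome, and 650,000 SNPs are enough to call them. Social confounding remains possible, since parental relatedness tracks background. Principal components and education should reduce it, though replication could share whatever remains.

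The less visible risk is that my model removes the effect itself. Spirometry is adjusted for height almost automatically, yet inbreeding probably reduces height, and height strongly determines vital capacity. The team is combining my number with smoking and polygenic effects, with no stated term for stature lost through inbreeding. A height-adjusted slope could therefore replicate perfectly and still understate what they need. I'm fairly sure of the direction, less so of the size.

I'll call autosomal runs of at least 1.5 Mb in PLINK from the array genotypes and regress each person's mean acceptable FVC, in litres, on the fraction covered, adjusting for age, age squared, sex, smoking, education and the twenty components. Height stays out, as does percent-predicted FVC, which builds it in. After repeating this in the second cohort, I'll deliver the slope, confidence interval and observed inbreeding range, labelled as including the effect through height.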